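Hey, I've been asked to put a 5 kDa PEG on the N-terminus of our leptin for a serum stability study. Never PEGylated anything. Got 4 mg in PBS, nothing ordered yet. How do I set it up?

Use reductive alkylation at about pH 5, which favors the N-terminus over lysines and gives a serum-stable bond. Order 100 mg of 5 kDa mPEG-propionaldehyde, sodium cyanoborohydride, desalting columns and a 1 mL SP cation exchange column.

Check that your leptin is carrier-free, and save 1 mg as the unmodified control. Exchange 200 µg into 50 to 100 mM sodium acetate, pH 5.0, at 1 to 2 mg/mL. Leptin can precipitate near its pI of roughly 6, so try pH 4 to 4.5 if it clouds.

Add five equivalents of freshly dissolved PEG (about 1.6 mg per mg of leptin) and fresh cyanoborohydride to 20 mM. Use a fume hood and segregate the waste, since it can release cyanide. Incubate at 4 °C, sampling at 2, 6 and 20 hours for SDS-PAGE. Expect the 16 kDa band to shift to roughly 25 to 30 kDa. Double the PEG if conversion is low, or stop earlier if higher bands build up, then scale up the best condition.

To purify, dilute fivefold into 20 mM acetate, pH 4, load the column and run a gradient to 500 mM NaCl. Free PEG flows through, and conjugates generally elute before unmodified leptin. Plan on recovering about 1 mg.

Before the study, confirm the site by peptide mapping. Quantify by A280 and give the conjugate its own ELISA standard curve, because PEG can mask epitopes.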